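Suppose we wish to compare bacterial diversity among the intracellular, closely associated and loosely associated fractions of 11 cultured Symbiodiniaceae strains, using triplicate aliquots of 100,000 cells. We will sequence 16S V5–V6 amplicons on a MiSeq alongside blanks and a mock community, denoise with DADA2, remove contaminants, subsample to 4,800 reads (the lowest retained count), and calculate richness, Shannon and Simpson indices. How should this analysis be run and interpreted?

The first consideration is whether algal organelle sequences could crowd out bacterial reads, particularly in the intracellular fraction. Dinoflagellate organelle rRNA genes are highly divergent, and common V5–V6 primers discriminate against plastids, so this should be minor. Any such reads can be removed before subsampling.

Reagent contamination matters more, because the intracellular fraction probably contains the least bacterial DNA. A handful of contaminant variants could noticeably inflate its richness, although they would need a substantial share of the reads to shift Shannon or Simpson much. The blanks address this directly. Comparing prevalence and abundance between blanks and samples is safer than deleting everything found in a blank, since abundant culture bacteria can leak into controls.

A depth of 4,800 reads would mislead if much of the diversity remained unsampled. However, a variant at 0.1% is expected about five times and has roughly a 99% chance of being drawn. Algal cultures usually carry tens to a few hundred variants, so this depth should suffice, as rarefaction curves can confirm.

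The analysis can therefore proceed as planned. Primers are trimmed, reads are filtered, denoised and merged, chimeras are removed, and taxonomy is assigned. After the mock community is checked and organelle and contaminant sequences are excluded, samples are subsampled to 4,800 reads and the indices calculated. Each index is modelled against fraction, strain and their interaction, with aliquot as a random effect where fractions share one. Richness describes the number of variants detected at that depth, Shannon also reflects evenness, and Simpson, reported as 1 − D, emphasizes dominant members. Lower richness with similar Simpson values indicates fewer rare variants, while a fall in all three indicates a narrower, more dominated community. These differences describe the operationally defined fractions of these cultures and do not measure bacterial load.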